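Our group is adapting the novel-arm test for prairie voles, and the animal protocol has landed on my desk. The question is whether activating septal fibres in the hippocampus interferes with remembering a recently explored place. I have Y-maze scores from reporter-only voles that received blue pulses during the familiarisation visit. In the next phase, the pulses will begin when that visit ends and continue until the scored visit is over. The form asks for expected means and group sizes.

My first impulse was to copy the reporter-only mean into the form. That would be a mistake, since those voles were never scored with the laser flashing. Mice without any opsin can stop favouring the new arm once light covers the wait and test, despite behaving normally after light at familiarisation. If voles do likewise, there will be nothing for activation to take away.

I don't know that they will. Even in mice the support is thin, and distraction remains a guess. I'll write 50–55% as a provisional control value and ask for a pilot stage.

That stage needs separate sets of cabled, reporter-only voles with no pulses, early pulses, or the planned late pulses. I'll sleeve the connections and let them get used to flashing beforehand, which may help.

Only a late-pulse score convincingly over 50% unlocks the main cohort. I'll multiply its excess over 50 by the fraction I expect to lose, call that D, and request 16 × SD²/D² voles per group. Failing that, I'll propose another task, such as rewarded alternation.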